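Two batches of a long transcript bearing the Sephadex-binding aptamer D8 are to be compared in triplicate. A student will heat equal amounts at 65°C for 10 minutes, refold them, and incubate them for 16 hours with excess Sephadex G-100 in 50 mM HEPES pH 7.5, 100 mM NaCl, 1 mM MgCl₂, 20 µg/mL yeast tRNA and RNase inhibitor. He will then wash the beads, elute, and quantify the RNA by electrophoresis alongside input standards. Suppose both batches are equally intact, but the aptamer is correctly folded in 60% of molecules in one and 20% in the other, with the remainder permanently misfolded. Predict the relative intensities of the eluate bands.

Let's put 100 molecules from each batch on the board. One batch has 60 that can bind and the other has 20. Because the remainder are permanently misfolded, neither heating nor the long incubation can replenish the binding pool. With Sephadex in excess, each correctly folded molecule has the same chance of capture in either tube. Losses during washing and elution should likewise remove the same proportion from each.

Could 16 hours allow RNA to stick regardless of its aptamer? That would add signal to both lanes and compress the difference. Suppose, for illustration, that we recover half the folded molecules, giving 30 and 10. If 1% of the misfolded molecules also come through, we get 30.4 and 10.8, still about 2.8 to one. To bring that down to two to one, roughly 8% would have to stick, survive washing and then elute. Sephadex is essentially neutral dextran, the salt screens weak electrostatic interactions, and tRNA competes for stray sites, so that much background is unlikely.

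We might also wonder about overnight degradation. At pH 7.5 with only 1 mM magnesium and an RNase inhibitor, cleavage should be modest at ordinary binding temperatures. The batches are the same transcript and start equally intact, so any loss should dim both bands similarly.

We therefore predict bands at the same position, with the 60% batch about three times as intense as the 20% batch. Against the input standards, recoveries should be at most about 60% and 20%, and probably lower because capture and elution are incomplete, while the ratio stays near 3:1.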